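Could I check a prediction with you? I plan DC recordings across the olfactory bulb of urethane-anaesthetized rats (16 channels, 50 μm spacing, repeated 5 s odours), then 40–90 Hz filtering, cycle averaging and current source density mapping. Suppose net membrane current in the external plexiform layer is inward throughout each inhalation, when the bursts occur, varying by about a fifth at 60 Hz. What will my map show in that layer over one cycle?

Your physiology describes a sink that strengthens and weakens, so the question is whether each step preserves that. Urethane can alter burst strength and frequency, and repeated odours can cause adaptation, but neither changes the sign of a current you have stipulated to be inward. The probe disturbs some tissue, and taking spatial differences blurs boundaries, but 50 μm spacing puts several contacts within a layer roughly 200 μm thick. Neighbouring return currents are therefore unlikely to reverse the sign at its centre.

The filter matters much more. Besides isolating gamma, it removes both the steady current and its respiratory envelope of a few hertz, however faithfully you recorded them at DC. Suppose the current is −100 units, swinging between −120 and −80. After filtering, it swings between −20 and +20. Cycle averaging and current source density calculation cannot restore the missing mean. A real outward current would require modulation larger than that mean, about five times what you propose.

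You could recover the slow component from the unfiltered data, although the contacts add their own offsets and drift, particularly if they are metal. Differences between contacts can masquerade as sinks and sources, so subtract a nearby baseline from each channel, such as a pre-odour expiratory pause, remembering that the result is relative to that baseline.

Your map will show a sink alternating with an apparent source of about equal size in the external plexiform layer, each lasting about 8.3 ms of the 16.7 ms cycle, probably with the opposite pattern in the granule cell layer. Each peak will be about a fifth of the mean inward current, or a tenth if your figure is peak to peak. The apparent source is the ongoing sink weakening, with no net outward current. To show this, compute an inhalation-aligned map without the high-pass step and display the gamma cycle on top of that slow sink.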